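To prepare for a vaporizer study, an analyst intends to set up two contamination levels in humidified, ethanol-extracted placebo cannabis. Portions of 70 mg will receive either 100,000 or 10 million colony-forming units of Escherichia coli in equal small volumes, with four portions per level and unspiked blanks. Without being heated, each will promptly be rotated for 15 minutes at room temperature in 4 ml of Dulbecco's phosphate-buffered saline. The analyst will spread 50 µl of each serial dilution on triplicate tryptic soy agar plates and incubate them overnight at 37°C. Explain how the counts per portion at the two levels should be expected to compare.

The high-level portions should give about 100 times the count of the low-level portions, a difference of two log units. Counts should approach 10 million and 100,000 colony-forming units per portion, respectively, with the blanks giving few or no colonies.

Some cells could remain stuck to the plant material, making both counts underestimates. To distort the comparison, however, the wash would have to recover very different fractions at the two levels, for example because a limited number of binding sites trapped most of the smaller inoculum. That is unlikely here. The cells are freshly applied, have no time to dry on or form a biofilm, and are rotated in a large excess of buffer. Material, spike volume and handling are identical, so any loss should be roughly proportional and cancel in the ratio. Fifteen minutes in saline at room temperature allows negligible growth or death, and ethanol extraction will have removed most of the potentially antibacterial resin.

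Both levels are also readily countable. With complete recovery, the low-level wash contains 25,000 colony-forming units per ml, so 50 µl of a tenfold dilution gives about 125 colonies. The high-level wash contains 2.5 million per ml and gives the same number at a thousandfold dilution. Multiplying the mean colony count by the dilution factor and by 80 gives the count per portion, and the two group means should differ about a hundredfold, within ordinary plating scatter.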